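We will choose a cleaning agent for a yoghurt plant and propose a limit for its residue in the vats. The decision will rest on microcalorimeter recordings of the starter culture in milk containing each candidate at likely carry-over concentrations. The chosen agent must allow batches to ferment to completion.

Limits will rest on complete fermentations. Uranyl suppresses late metabolism in one *Lactococcus lactis* strain while barely altering early growth, and a similar response here would make a rate-based limit too generous.

Triplicate cultures and vehicle controls will share one inoculum and run until nearly back at baseline. After subtracting cell-free blanks, we will plot heat flow against cumulative heat and compare initial slopes, later peak heights and peak positions. Time plots will supply lag. A residue level will pass only if lag and every phase match controls within replicate scatter.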